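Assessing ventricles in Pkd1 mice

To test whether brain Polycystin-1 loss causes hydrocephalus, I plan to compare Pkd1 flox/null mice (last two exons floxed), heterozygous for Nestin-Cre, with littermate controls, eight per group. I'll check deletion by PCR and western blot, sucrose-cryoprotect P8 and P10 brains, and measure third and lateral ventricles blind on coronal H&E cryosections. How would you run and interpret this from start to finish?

Run it as planned, and read consistent ventricular enlargement in mutants as evidence that brain Polycystin-1 loss causes hydrocephalus.

Cross Nestin-Cre;Pkd1 null/+ mice with flox/flox mice, genotype the pups, and confirm brain deletion and protein loss. Fix, cryoprotect and section all brains identically. Measure ventricular areas blind at matched coronal levels, then compare genotypes with age as a factor and each mouse as one replicate.

Could Cre itself enlarge the ventricles? That toxicity is mainly associated with high doses, as in homozygous transgenics, so it is unlikely in your heterozygotes. The cross also supplies Cre-positive flox/+ littermates as controls. Greater enlargement at P10 than at P8 would suggest progression.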